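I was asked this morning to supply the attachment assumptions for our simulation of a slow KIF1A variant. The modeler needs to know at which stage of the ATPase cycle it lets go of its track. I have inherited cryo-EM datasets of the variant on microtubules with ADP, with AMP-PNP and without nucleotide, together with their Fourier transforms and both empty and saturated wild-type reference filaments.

Before calling any state detached, I need its coverage. A fading 80 Å reflection could simply mean that attached heads are swaying, and I would then invent a release step. I'll sum unselected, aligned segments, average lengthwise, normalize to the wall and integrate a wide outer band. Subtracting the empty reference and dividing by the saturated-minus-empty difference estimates coverage. Plenty of density with little reflection goes into the model as attached but mobile, even in ADP. That estimate is unproven and could miss very floppy heads, so I'll request co-sedimentation in each condition.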